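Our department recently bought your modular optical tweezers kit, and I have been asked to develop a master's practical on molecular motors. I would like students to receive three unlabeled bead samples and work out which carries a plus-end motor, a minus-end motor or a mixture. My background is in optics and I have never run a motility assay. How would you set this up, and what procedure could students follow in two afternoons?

I would have students trap each bead, lower it onto a polarity-marked microtubule and score its direction. Microtubules are invisible in ordinary brightfield, so you will need fluorescence imaging, with a filter blocking the trapping laser.

Use kinesin-1, such as K560, for the plus end and dimerized yeast dynein for the minus end, since mammalian dynein needs activating partners. Ask a motor lab for biotinylated versions, microtubules with bright minus ends and a day's coaching. Coat roughly 1 µm streptavidin beads each morning and keep them on ice. Allow a month to rehearse, especially to find a mixture in which neither motor always wins.

On the first afternoon, students calibrate the trap to about 0.05 pN/nm and build chambers from slides, coverslips and double-sided tape. They flow in anti-tubulin antibody (20 µg/mL), casein (1 mg/mL) and microtubules for five minutes each, rinsing between steps. They then practice with known kinesin beads in the supplying lab's motility buffer, containing 1 mM MgATP, casein and an oxygen scavenger. Every solution from the microtubules onward needs 10 µM taxol.

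On the second afternoon, they test 10 to 15 beads per unknown in separate chambers, holding each on a microtubule for up to a minute. They record direction and stall force, then shutter the trap to measure speed. Kinesin moves at roughly 600 to 800 nm/s and stalls at 5 to 7 pN per motor, while yeast dynein manages around 100 nm/s and 3 to 5 pN. The mixture shows reversals or different beads going opposite ways. Pool the class results, because an occasional microtubule is mismarked.

A bead carrying both motors can stall the same way repeatedly, because only those facing the microtubule can pull, so have students count placements rather than stalls. For a few one-way beads per sample, they should lift the bead clear, shutter the trap briefly to let it tumble, then retest it on the same microtubule several times. Check in rehearsal how often this reverses your mixed beads.

If nothing moves, try fresh ATP and more motor, and keep recordings from your rehearsal as a backup. If polarity marking proves troublesome, use a differently colored kinesin bead to identify each microtubule's plus end. Above all, prepare marked microtubules on the day and keep them at room temperature, because students instinctively put everything on ice.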